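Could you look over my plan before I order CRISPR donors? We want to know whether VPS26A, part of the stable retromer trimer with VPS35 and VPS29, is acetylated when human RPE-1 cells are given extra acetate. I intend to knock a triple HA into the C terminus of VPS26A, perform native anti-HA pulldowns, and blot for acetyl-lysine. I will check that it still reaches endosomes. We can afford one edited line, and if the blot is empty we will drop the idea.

An empty blot from that line could make you call VPS26A unacetylated when the tag had suppressed its modification. Correct localization would not exclude this. C-terminal GFP, and apparently triple HA, reduces acetylation of yeast Shs1. Evidence beyond that protein is lacking, but your only line should avoid the risk.

1. Leave VPS26A unedited and put the tag on VPS35, which runs far above it. This is the choice that matters most.
2. Pull down under mild conditions with deacetylase inhibitors, and check that VPS26A is recovered well.
3. Split the eluate for silver staining and Westerns. Verify the target band by mass spectrometry, watching for the similarly sized VPS26B.
4. Probe that band with two independent acetyl-lysine antibodies, because each sees different sites.
5. Compare acetyl signal divided by recovered VPS26A, with and without acetate. Draw no conclusion from a blank VPS35 band.

The partner's tag might also have an effect. Before abandoning the idea, check by precipitating VPS26A from unedited cells with an antibody against the native protein.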